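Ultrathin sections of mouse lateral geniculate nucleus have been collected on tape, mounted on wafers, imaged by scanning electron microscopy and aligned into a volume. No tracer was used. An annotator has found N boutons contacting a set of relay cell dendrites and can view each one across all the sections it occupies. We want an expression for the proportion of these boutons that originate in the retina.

Begin with what produces the images. Stain reveals membranes and organelles, and origin must be inferred from them. Suppose that T of the boutons are retinal and F are F2 boutons, the vesicle-filled terminals of interneuron dendrites.

A rule that selects large boutons with pale mitochondria accepts some fraction a of the first group and some fraction b of the second. Ignoring other sources, it returns

apparent share = (aT + bF)/N.

This reliably equals T/N only when a is one and b is zero. Small retinal boutons lower a. Meanwhile, b can exceed zero because F2 boutons have similar volumes and sometimes pale mitochondria, whether sections are collected on tape or cut away from a block. The procedure follows from dealing with each term.

1. To raise a, ignore size. Rate mitochondria through successive sections as pale, dark, ambiguous or absent, and take pale and ambiguous boutons as candidates. Boutons lacking mitochondria stay in N, and their parent axons should be inspected.
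2. To remove bF, use connectivity, since vesicle shape and synaptic symmetry may be unreadable. F2 boutons are dendritic and can receive synapses. Search each candidate's full surface, and assign it to F2 if it has both input and output. This is the essential step.
3. An input can be missed, so trace what remains. A dendrite with presynaptic sites implies an interneuron. An axon with consistently pale mitochondria adds the bouton to R, and a lost or unclear parent adds it to U.
4. Anywhere from none to all of U may be retinal, giving a putative share of R/N to (R+U)/N. This interval excludes sampling error.
5. Both T and F vary with location, so calculate it by branch order and dendrite type. Recheck triads, where an apparently retinal bouton receiving a synapse from another is probably F2.

Evidence about b is limited and differs between laboratories, so it cannot be borrowed. Gauge it by rating confirmed interneuron terminals blind, and report how many pale candidates were F2.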